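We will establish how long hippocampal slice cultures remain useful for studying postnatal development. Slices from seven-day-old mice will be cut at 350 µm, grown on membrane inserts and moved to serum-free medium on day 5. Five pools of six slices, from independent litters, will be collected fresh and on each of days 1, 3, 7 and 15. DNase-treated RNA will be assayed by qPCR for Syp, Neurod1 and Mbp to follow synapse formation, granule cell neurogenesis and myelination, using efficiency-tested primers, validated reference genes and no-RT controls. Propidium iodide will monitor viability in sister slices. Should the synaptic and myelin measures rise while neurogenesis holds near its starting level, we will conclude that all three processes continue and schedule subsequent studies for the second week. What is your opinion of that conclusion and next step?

The conclusion depends on whether each transcript means the same thing in a fresh slice as in one cultured for two weeks. Technical artefacts seem well covered, since DNase, no-RT controls and tested primers address genomic DNA and unequal amplification. Cutting injury and glial growth will change the mixture of cells supplying the RNA, which even stable reference genes cannot correct. However, added glial RNA would tend to dilute Syp, so a rise would still be reasonably consistent with synaptic maturation. A substantial Mbp rise would likewise support oligodendrocyte maturation, although neither transcript proves that the corresponding structures have formed.

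Serum withdrawal on day 5 coincides with increasing culture age, so a change between days 3 and 7 could reflect either. This matters little here, because the aim is to evaluate the protocol as it will actually be used.

The more serious risk concerns Neurod1. It is abundant in differentiating granule cell precursors, but expression also persists in established granule and pyramidal neurons. Fresh tissue from a seven-day-old mouse contains active progenitors alongside many recently born cells. By day 15, a similar whole-slice signal could come largely from surviving neurons, even if the production of new ones had nearly stopped. Dividing by the starting value does not remove that contribution, because its share need not stay constant. Such a decline is plausible, since explantation activates glia and disrupts the signals supporting progenitors. Propidium iodide would not reveal it, as cells can stop dividing or adopt a glial fate without dying.

The predicted pattern would therefore support continued synaptic and myelin gene expression, but I am fairly confident that it could not establish continuing neurogenesis. Before scheduling studies that depend on it, make one addition: pulse sister slices with EdU early in culture or during the second week, then count dentate cells positive for EdU, Prox1 and doublecortin after equal chase periods. Use the second week for neurogenesis work only if substantial production persists.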